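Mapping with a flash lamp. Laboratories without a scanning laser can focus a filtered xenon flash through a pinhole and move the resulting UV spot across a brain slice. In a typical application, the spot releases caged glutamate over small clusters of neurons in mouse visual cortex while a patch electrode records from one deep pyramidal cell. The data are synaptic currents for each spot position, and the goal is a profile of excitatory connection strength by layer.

The usual first move is to hold the cell at chloride reversal and add up the inward currents. This removes inhibitory current at the electrode, but inhibition still operates under the spot. Whatever the light source, glutamate there excites parvalbumin (PV) interneurons, whose early spikes can keep excitatory cells from firing. Something like a third of the input may be missing, with the fraction depending on layer. GABA-B antagonists leave this fast inhibition intact, and GABA-A antagonists bring epileptiform bursts. The remedy is to switch PV cells off momentarily.

Inject PV-Cre mice with Cre-dependent eNpHR3.0 virus 2–4 weeks in advance. Verify coverage of all positions, since expression extends only 0.5–1 mm. Bathe slices in room-temperature ACSF with 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. Patch with cesium gluconate and hold near −60 mV.

Add full-field 593 nm light through a dichroic that reflects yellow and transmits UV. It should begin 7 ms before each flash and end 60 ms after it. Calibrate the lamp to fire neurons near the spot, then raise the yellow intensity until labeled PV cells, recorded cell-attached, no longer spike.

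Stimulate positions 100 µm apart, pseudorandomly, every 5 seconds, both with and without yellow light. Total the EPSCs starting 3–25 ms after the flash, as earlier events are direct responses, and deduct spontaneous rate × mean amplitude × 22 ms. Build the profile from silenced trials and give each layer's silenced-to-control ratio. Any spike counts used for normalization need matching illumination.

Evidence for the effect is sparse, so verify it locally. Near −5 mV, silencing should shrink IPSCs starting at 2–10 ms while mostly sparing later ones. EPSC rates elevated well beyond 10 ms suggest polysynaptic recruitment. Incomplete expression, other interneurons and severed axons mean that the profile still gives minimum values.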